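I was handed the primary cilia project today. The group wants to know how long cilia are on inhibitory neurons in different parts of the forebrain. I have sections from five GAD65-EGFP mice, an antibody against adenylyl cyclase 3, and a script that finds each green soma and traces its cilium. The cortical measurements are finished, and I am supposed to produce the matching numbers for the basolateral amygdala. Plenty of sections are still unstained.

The script assumes that a green soma is an interneuron. That is reasonable in cortex, but in the basolateral amygdala something like a third of this line's green cells seem to be principal neurons. If I run it unchanged, a difference in cell mixture could look like a regional difference in cilia.

I therefore need an identity for every cell I measure. I will stain new sections from all five mice for cilia, CaMKII and interneuron markers. Interneuron markers alone would let principal neurons pass as interneurons of unknown subtype. Filtering out big somata would also fail, because I would discard large CCK cells.

For each mouse, I will divide CaMKII-positive green cells by all green cells examined. The expected third depends on a single antibody, so I want Slc17a7 and Gad1 in situ hybridization on neighboring sections as confirmation.

Only confirmed interneurons will enter the amygdala average. Principal and unresolved cells get their own rows, and I will rerun the comparison with unresolved cells included to see whether it holds.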